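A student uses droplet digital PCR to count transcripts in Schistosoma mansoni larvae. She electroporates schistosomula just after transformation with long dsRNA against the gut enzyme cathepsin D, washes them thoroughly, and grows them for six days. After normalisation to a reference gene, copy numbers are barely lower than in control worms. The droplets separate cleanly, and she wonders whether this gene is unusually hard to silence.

Question 1. Is the gene resistant?

She cannot tell yet. Electroporation with washing achieves only around 0–15% knockdown for gut genes and 50% for tegument genes, however the transcripts are counted.

Question 2. What should she change?

She should leave unpulsed worms in 30 µg/ml dsRNA until day six. Ongoing soaking drives silencing, probably because ingestion starts very early, and generally exceeds 75% in both tissues.

Question 3. Is success guaranteed?

No, because evidence from other laboratories is mixed. She should try both treatments on divided batches, each against irrelevant dsRNA.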